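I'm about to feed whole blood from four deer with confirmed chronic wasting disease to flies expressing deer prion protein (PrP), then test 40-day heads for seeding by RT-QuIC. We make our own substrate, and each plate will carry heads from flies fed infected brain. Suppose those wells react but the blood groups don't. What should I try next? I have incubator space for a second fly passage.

Best answer: Most people would blame homemade substrate, but reacting brain wells would show that yours works.

What remains is that you have changed the input while keeping the measurement. A marker that tracks an agent from one source needn't track it from another, and repeating the procedure may just repeat the miss.

Blood is such a source for these flies. It yields no detectable seeding, even after a second passage, perhaps because its prions are scarce or propagate differently. You could spend months and wrongly decide that the flies don't respond.

They do respond, by losing climbing ability faster and dying sooner, so use the space to watch them. Feed your four samples, matched uninfected blood and buffer to PrP larvae and to non-PrP larvae sharing their driver. Follow climbing with age in three groups of 15 mated females, and log deaths three times a week. Look for significantly faster decline than with uninfected blood, in PrP flies only, and let that result stand despite flat RT-QuIC curves.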